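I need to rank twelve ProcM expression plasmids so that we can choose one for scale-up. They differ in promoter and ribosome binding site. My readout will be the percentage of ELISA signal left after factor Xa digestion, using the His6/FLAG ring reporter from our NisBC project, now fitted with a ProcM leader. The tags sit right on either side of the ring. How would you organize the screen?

Validate the reporter first, or all twelve plasmids could score at background. Its tags are part of ProcM's substrate, and the strongly charged FLAG can block cyclization despite a matching leader and earlier success with NisBC.

Make a version with the more neutral HA in FLAG's place. Because experience with this exchange is limited, assay both reporters with one ProcM plasmid and without enzyme, scoring 100 times digested over mock-digested signal. Then rank your plasmids in replicate cultures, using whichever reporter rises clearly above its enzyme-free control.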